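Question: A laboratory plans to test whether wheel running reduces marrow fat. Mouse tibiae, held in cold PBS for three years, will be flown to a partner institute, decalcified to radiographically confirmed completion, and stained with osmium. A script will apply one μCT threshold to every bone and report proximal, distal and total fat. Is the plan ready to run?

Model answer: Residual mineral could be mistaken for osmium, but confirmed decalcification disposes of that concern.

The weaker point is that aged, transported specimens are all assumed to retain their contents. Wherever a casing can fail, an automatic count records spillage as biological scarcity.

Tibiae with this history can break open proximally and lose marrow, although the history is only a suspected cause. Proximal and total fat fall while distal fat holds steady, so good distal staining cannot certify a bone. Breaks among sedentary mice could conceal an effect of running, and breaks concentrated among runners could invent one.

The plan therefore needs another step. Before the script runs, someone unaware of the groups should examine every bone's cross-sections and label it intact or ruptured, distinguishing true splits from narrow vascular canals. The laboratory should count ruptures per group, compare the two classes region by region within sex and treatment, and draw its proximal and total results from the intact bones.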